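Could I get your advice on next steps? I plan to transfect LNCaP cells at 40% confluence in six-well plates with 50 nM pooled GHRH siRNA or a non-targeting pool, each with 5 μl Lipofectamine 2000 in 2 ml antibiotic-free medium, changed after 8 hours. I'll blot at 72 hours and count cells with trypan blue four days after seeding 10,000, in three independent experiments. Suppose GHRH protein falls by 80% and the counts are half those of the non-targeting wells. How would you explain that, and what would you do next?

If I imagine this conclusion proving wrong despite good controls, where would the error have entered? I first think of the transfection, since cationic lipid and double-stranded RNA can slow growth or kill cells, and LNCaP cells detach easily during medium changes. But the non-targeting wells receive the same lipid, RNA concentration and handling. That burden could lower both counts, but it would have to fall much more heavily on the GHRH wells to create a twofold difference, and I see no reason for that.

What the control cannot see is an effect of the particular sequences in the GHRH pool. A guide strand could repress unrelated growth genes through its seed region while also lowering GHRH, leaving a perfectly convincing blot. That is credible at 50 nM, although pooling reduces the dose of each sequence. It would need to cost about one population doubling in four days to explain everything. I cannot exclude that, but the knockdown is substantial, and LNCaP cells express GHRH receptor variants through which their own peptide can support growth. I favour the intended mechanism, with off-target repression as the alternative worth testing.

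I would therefore read the result as evidence that endogenous GHRH supports LNCaP growth, probably through an autocrine or paracrine loop. Next I would add GHRH(1–29)NH2 to both knockdown and non-targeting wells, at roughly 10 nM to 1 μM, replenishing it daily because it degrades in serum. Rescue should narrow the gap between the groups, beyond any stimulation of the controls. I would also test two or three independent siRNAs individually at about 5–10 nM, checking that growth tracks knockdown. If both tests agree, EdU incorporation and an apoptosis assay that includes floating cells would show whether the lower counts reflect slower division or increased death.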